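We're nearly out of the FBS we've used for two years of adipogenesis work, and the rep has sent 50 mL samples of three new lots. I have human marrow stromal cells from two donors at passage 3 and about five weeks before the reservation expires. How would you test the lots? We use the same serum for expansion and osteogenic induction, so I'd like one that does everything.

I'd run all three lots against your current serum with both donors, expanding for two passages in each before differentiating in that same lot. This reduces carryover and mimics real use. Allow 10 to 12 days for expansion and up to 21 for induction, so start now and ask the rep for an extra week. Set aside 50 mL of the old lot first.

At 10%, each sample makes 500 mL of medium. Budget roughly 200 mL for expansion and colony assays and 100 mL per lineage, leaving some spare. Seed one T75 per donor and lot at 3,000 to 5,000 cells/cm², record doubling times and watch for large, flat cells. Also plate triplicate six-well wells at 100 to 200 cells each and stain with crystal violet at day 10 to 14, since sparse cultures expose poor serum best.

Differentiate in 24-well plates with your usual cocktails, using three induced and two uninduced wells per donor, lot and lineage. Score adipogenesis at day 14 as the percentage of BODIPY-positive cells, or use extracted Oil Red O normalized to cell number. For osteogenesis, measure alkaline phosphatase in extra wells at day 7 and Alizarin Red at day 18 to 21. Feed gently, because mineralizing layers peel. If expansion runs slowly, induce after one passage to protect the mineralization time.

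Set your pass mark beforehand, for example within 20% of the old lot on growth and both lineages in both donors, with clean uninduced wells. Choose the closest match, since an unusually strong lot also breaks continuity with your data. If none does everything, buy the best for expansion and osteogenesis plus a smaller amount of the best adipogenic lot.

Order enough for at least two years, and keep a little old serum frozen for bridging experiments.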